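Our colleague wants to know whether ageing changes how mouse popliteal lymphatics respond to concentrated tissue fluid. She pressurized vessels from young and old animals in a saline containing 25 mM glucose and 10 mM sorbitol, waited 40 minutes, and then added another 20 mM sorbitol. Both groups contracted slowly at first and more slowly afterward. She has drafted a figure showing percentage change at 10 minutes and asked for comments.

Most people would start as she did, adding a sugar alcohol and dividing by baseline. That works only if the additive has no effect of its own. In rat diaphragm, sorbitol lowers frequency by about a fifth at 16.5 mM and a half at 33 mM when it replaces glucose at constant osmolarity. Whether mouse vessels behave likewise is unestablished, but her design cannot distinguish sorbitol dose from osmolarity. Her glucose is also high enough that she could be losing 40% or so of baseline frequency. I recommend repeating the work in this order.

1. Settle glucose first. Compare the intended concentration with about 5 mM in both age groups. Around 10 to 15 mM is likely to be acceptable in these vessels.
2. Prepare one base with fixed salts and non-suppressive glucose. Add mannitol, in mM, equal to the target osmolarity minus the measured base osmolarity, and check with an osmometer. Adjusting NaCl would introduce ionic effects.
3. Validate at constant osmolarity and 37°C. If 15 mM glucose passes, for example, record 5 minutes in it, then 20 minutes in 10 mM glucose plus 5 mM mannitol. Compare with vessels left in glucose alone. The period of agreement is the recording window.
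4. Do the 40-minute wait in the glucose-only solution. Even rat diaphragm, with 16.5 mM glucose, is reliable in mannitol for only about 20 minutes in total. Record a 5-minute mannitol baseline and give each vessel one challenge within the validated window.
5. Count contractions every minute, compare with baseline and time-matched mannitol controls of the same age, and report peak and late responses separately.

The slowing may disappear, because modest mannitol additions need not slow mouse popliteal vessels. Hyperosmotic responses vary between laboratories for unknown reasons, and high mannitol doses are not proven fully inert. She should establish the response in young vessels before interpreting an age difference.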